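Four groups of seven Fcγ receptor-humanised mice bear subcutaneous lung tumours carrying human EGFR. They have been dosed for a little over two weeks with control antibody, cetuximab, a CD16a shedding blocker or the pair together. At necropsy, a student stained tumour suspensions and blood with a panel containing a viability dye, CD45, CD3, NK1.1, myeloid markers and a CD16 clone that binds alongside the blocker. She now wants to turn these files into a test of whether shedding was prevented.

Each CD16a measurement is a balance of receptor made, receptor taken inside and receptor cut off. The difference between combination and cetuximab therefore equals the receptor spared from cutting plus any net change from the other two processes.

Two requirements follow. Cetuximab must cause some shedding to prevent, and the other changes must be too small to hide the rescue. Blood monocytes can fail the first requirement. Tumour NK cells and macrophages, the tempting choice, can apparently fail the second, since their CD16a may fall even when the combination works. Altered synthesis or uptake is the likely, though unproven, reason. Blood NK cells show both the loss and its prevention, so she should analyse those.

In the blood files, she gates live, non-myeloid CD45⁺CD3⁻NK1.1⁺ singlets independently of CD16 and sets positivity by fluorescence-minus-one. For each mouse, P = 100 × CD16a⁺ NK cells / all NK cells.

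Because support comes from few settings, she first tests that P(control) − P(cetuximab) is positive. A positive P(combination) − P(cetuximab) then supports blockade, even if tumour staining falls.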